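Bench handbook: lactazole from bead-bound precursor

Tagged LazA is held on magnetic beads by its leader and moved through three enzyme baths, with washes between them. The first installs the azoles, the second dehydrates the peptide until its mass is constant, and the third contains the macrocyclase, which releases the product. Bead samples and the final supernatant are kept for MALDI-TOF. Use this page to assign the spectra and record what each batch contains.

1. Predict Dha4-lactazole, 18 Da below native, as the main product. The second bath lacks macrocyclase, so exhaustive treatment dehydrates all five free serines despite the preinstalled azoles.
2. Elute and measure peptide from before and after that bath, because beads may limit enzyme access. Five dehydrations remove about 90 Da, and four remove 72 Da.
3. Subtract the tagged leader amide and 18.011 Da from the modified precursor mass to obtain the neutral macrocycle.
4. Inspect m/z 1383.4, 1401.4 and 1419.4, the singly protonated light, native and heavy forms. Checking only the native position can make a minor component look like success.
5. Examine spent beads for leader amide and linear peptide, which reveal cyclization and stalling respectively.
6. Locate the additional dehydration by MS/MS, since intact mass gives no position.
7. If native material is required, combine all enzymes in solution from the start and verify against a standard by LC-MS/MS. Merging only the last two baths favors the +18 Da product, probably through early ring closure.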